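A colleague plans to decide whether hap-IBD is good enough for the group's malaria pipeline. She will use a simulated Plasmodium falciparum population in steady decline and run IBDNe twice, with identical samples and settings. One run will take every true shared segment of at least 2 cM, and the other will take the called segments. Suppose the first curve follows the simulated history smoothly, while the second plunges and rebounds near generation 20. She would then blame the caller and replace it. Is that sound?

A hasty review would wrongly blame close relatives and send her off to discard samples.

That suspicion has a basis. In simulations of declining P. falciparum, segments from ancestors less than 1.5 generations back produce part of a false trough near generation 20. Deleting them shrinks it greatly, though this takes ages that field data lack, and a 4 cM minimum leaves them in. Labs differ in what they find, so the effect needs checking in each setup.

Her design already supplies the relevant check. The true segments come from the same samples, with no filtering by age, so any relatives are present in both runs. If the true segments give a smooth curve, the plunge enters with the calling.

Her reading is therefore right. Tuning hap-IBD's marker-density thresholds would help only partly. For phased haploid genomes with about 25 SNPs per cM, hmmIBD with a 2 cM minimum gives less biased estimates, at the cost of much longer runs. She should keep her samples, switch to hmmIBD and compare its curve with the simulated history.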